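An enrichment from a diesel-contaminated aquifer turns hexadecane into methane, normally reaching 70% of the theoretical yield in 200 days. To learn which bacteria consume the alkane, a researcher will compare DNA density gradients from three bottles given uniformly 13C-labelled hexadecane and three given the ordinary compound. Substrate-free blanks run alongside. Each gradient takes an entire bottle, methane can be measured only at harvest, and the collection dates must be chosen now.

A day-200 comparison could wrongly dismiss the true degrader as unlabelled. Heavy DNA accumulates with labelled substrate consumed, and consumption of fully labelled hexadecane can lag by many weeks despite small kinetic isotope effects. Comparable samples therefore require equal conversion: blank-corrected moles of methane divided by 12.25 times the moles of hexadecane. Because the lag is uncertain and thinly documented, labelled harvests must extend later and wider. Take controls on days 180, 200 and 230, and labelled bottles on days 210, 280 and 340. Measure methane, then pair by conversion.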